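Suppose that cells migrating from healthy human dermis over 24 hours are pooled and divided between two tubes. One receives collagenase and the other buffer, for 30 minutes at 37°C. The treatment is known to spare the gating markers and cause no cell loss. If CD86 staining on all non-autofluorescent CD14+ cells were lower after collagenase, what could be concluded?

Comparing differently prepared samples invites confusion between altered cells and different cells. That confusion needs a step that admits subsets unequally. Migration can be one: CD1c+ dendritic cells leave dermis while CD1c− macrophages stay, mimicking maturation. Comparisons of tissue digests with emigrants therefore call for CD14+CD1c+ cells from both, with retention checked locally because reports are mixed.

Here, however, migration precedes the division. Both tubes receive the same mixture and neither loses cells, so membership cannot explain a difference. Keep the ordinary CD14 gate, compare the paired tubes across donors, and conclude that the enzyme treatment lowers CD86 staining on these cells.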